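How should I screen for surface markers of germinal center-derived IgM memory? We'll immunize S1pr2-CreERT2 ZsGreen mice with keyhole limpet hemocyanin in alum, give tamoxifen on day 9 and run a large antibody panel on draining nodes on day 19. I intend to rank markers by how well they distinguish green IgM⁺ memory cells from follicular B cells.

Validate the population before ranking anything. The driver tags activated cells too, and up to roughly half of tagged memory is little-divided, mostly unswitched and possibly not from germinal centers. Not every lab sees this, so sequence your green IgD⁺ memory. If substantial mutation is widespread, screen as planned.

Many near-germline sequences suggest a mixture. Postponing tamoxifen won't resolve it, a switched gate removes your target, and antigen bait can enrich the unwanted cells. In that case, add a doxycycline-controlled H2B-mCherry division reporter and rank markers on green IgM⁺ memory whose mCherry is as low as that of germinal center cells.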